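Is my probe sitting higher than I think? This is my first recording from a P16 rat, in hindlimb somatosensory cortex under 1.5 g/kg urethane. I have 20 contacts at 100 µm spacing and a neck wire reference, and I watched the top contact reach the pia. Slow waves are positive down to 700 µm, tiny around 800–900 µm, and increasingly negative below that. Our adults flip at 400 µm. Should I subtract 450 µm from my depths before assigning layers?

Subtracting 450 µm would label the region around the IV–V border as layers II–III and spoil depths that are probably correct. Your profile is typical for P14–16.

By then the layers are nearly adult in thickness, but strong middle-layer sinks have yet to appear. Layer VI generates most of the delta, with passive return currents above it. You therefore get a gradual reversal at about 750–900 µm and the greatest negativity in VI, whereas adults reverse near 400 µm and peak in V. Scaling for brain size would move the estimate the wrong way.

Keep your pial zero. Calculate mean squared voltage at 0.5–3 Hz for every contact, find the minimum, and check that the same waves have opposite signs on its two sides. Repeat in several pups and take the median and spread, since the usual range is based on few animals.

Take your layers from marked tracks, dividing section depths by √(processed area / original area). Once calibrated that way, the reversal can serve as a rough marker for this age and preparation.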